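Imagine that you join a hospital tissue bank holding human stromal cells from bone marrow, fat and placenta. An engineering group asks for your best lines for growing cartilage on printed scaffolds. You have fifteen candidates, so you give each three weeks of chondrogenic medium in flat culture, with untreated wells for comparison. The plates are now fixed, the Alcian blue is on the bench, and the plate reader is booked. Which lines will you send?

Go to the microscope first. Cartilage is made of material that cells lay down around themselves, so your first question is where the blue is. After induction, a line that will build very little in a scaffold can take up as much stain as an excellent one, with all of it inside the cells. The plate reader gives those two the same mark. So can stained area. A correction for cell number won't separate them, and untreated wells can't cancel staining that only appears with treatment.

So stain at pH 1, hide the labels behind codes, and photograph at 10× and 20×. Capture each field in brightfield for colour and phase contrast for outlines. Once you dissolve the dye, that chance has gone.

Now look at the spaces between cells. Are they clear, with colour stopping at each cell's border? Call that intracellular. Does blue material stretch across them? That is extracellular. Fields may also be mixed or unstained. A pile of blue cells looks dark regardless, so call it unresolved unless you see matrix at its margin.

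A line passes when replicate wells consistently show more extracellular blue than its untreated wells. No depth of colour inside cells earns a pass. Order the passing lines by the proportion of fields with matrix, treated minus untreated, and accept a tie wherever replicate scatter covers the difference. Lay the results out by tissue, but never discard a depositing line for its source. If you have cells left, measure COL2A1 and SOX9 against a common calibrator, since a big fold rise from almost nothing can still be very little.

Be honest with the engineers. This approach rests on modest, descriptive evidence from horses. It flags false positives, but nobody should assume it ranks donors within one tissue. Ask for safranin O, collagen II protein, collagen I and mineralisation after 28 days on scaffolds, and offer one failed line to test your judgement.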